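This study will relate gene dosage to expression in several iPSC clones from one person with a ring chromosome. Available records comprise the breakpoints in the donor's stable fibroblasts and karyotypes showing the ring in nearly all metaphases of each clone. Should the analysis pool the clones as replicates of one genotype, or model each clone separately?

The choice will wait until dosage is measured in every clone. Sibling iPSC clones can carry different new gains and losses along a ring chromosome, which banding can understate and the donor's record cannot show.

We will reserve DNA from each RNA harvest, run a copy-number array on it, and compare the result with the donor profile and at least 25–50 banded metaphases. Clones that match the donor will be grouped under the donor's breakpoints. Any that differ will be relabelled from their own arrays and modelled separately, or replaced with verified clones.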